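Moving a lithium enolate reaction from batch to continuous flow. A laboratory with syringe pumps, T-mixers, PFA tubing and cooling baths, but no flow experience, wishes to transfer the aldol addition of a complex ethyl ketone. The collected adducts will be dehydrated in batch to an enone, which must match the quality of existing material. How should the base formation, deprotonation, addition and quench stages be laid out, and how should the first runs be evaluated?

I would use three T-mixers and coils in series, discharging into a stirred quench. Keep the batch base, solvent and stoichiometry, and start with 0.8 mm bore tubing (0.5 mL per metre), feeds at 0.5 to 1 mL/min, and precooling loops.

1. Form the base from butyllithium and 1.1 equivalents of amine at 0 °C for about a minute, then cool it fully. Pumping premade base is simpler for short runs.
2. Add ketone (about 0.2 M) at −78 °C, screening 1 to 10 minutes. Warming speeds deprotonation, but go no higher than −50 °C at first. With LiTMP, enolizing such ketones above about −30 °C can give more Z enone after dehydration, even if you recool. Other bases may differ.
3. Add aldehyde at −78 °C, allowing 0.5 to 2 minutes.
4. Quench into cold acetic acid in THF, keeping the outlet cold to prevent retro-aldol equilibration.

Dry the system, titrate the butyllithium, fit pressure relief against blockages, and rehearse with a cheap ketone. Discard three reactor volumes before collecting fractions.

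Compare conversion, mass balance and crude diastereomer ratio with batch, then dehydrate samples alongside batch adducts. Judge success by enone E/Z ratio and purity, because different adducts can eliminate to different alkene isomers.

If conversion is low, check for moisture and lengthen deprotonation. If selectivity shifts, improve cooling and mixing, starting with the deprotonation stage. Should enolization prove too slow, make the enolate in batch.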